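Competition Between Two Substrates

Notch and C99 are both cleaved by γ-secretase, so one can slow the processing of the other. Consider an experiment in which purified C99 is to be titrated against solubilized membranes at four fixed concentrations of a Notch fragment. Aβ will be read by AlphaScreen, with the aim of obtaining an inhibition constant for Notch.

For competitive inhibition, apparent Km = Km(1 + [Notch]/Ki), so Ki requires sound low-substrate rates. Frozen C99 has been described as making these erratic in one such assay, especially after over a week at −80°C. Strong saturated activity and good synthetic standards cannot exclude this.

Any frozen stock therefore needs triplicate reactions at the lowest concentration, with inhibitor blanks, read at three twofold dilutions within the linear range of C99-matched standards. Reject it unless replicates and dilution-corrected values agree. By default, purify C99 and run all four titrations straight away.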